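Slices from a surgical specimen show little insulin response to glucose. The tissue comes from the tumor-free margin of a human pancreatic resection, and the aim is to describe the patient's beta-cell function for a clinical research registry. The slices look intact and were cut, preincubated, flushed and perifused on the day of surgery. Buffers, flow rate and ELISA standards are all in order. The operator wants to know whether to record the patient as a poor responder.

Do not classify the patient yet. Sectioning itself can briefly suppress glucose-stimulated release, and the suppression seems to outlast routine washout.

Keep unused slices in well-oxygenated culture, on gas-permeable dishes, until about 24 hours after sectioning. Repeat the washes and perifusion, express every fraction relative to mean low-glucose insulin, and enter this run in the registry.

Improvement over the first run points to preparation stress. If the response stays weak, examine basal leakage and the KCl response. Keep both traces, because evidence for recovery is sparse and surgical tissue may differ.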